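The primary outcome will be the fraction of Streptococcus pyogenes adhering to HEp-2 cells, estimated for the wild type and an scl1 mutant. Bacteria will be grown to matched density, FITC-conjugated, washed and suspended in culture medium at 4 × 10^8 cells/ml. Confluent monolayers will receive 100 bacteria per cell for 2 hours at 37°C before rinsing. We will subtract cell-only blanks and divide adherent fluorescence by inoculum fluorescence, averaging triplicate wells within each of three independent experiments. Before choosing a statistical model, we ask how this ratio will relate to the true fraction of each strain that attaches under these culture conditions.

FITC binds covalently to amino groups on bacterial proteins, so fluorescence after rinsing measures how much of the labelled inoculum remains with the monolayer. Dividing by each strain's own inoculum cancels differences in labelling efficiency. Division during the incubation shares the dye among daughter cells without increasing its total.

The dye could in principle alter adhesins, but to distort the result it would have to disable a substantial share of their binding sites. Routine labelling modifies only a portion of the available amines, attachment involves many copies of several adhesins, and both strains receive the same treatment. A large effect is therefore unlikely.

We will read the ratio as a reasonable estimate of the fraction of each strain that attaches firmly enough to survive rinsing, including any bacteria subsequently internalised. A lower ratio in the mutant will indicate reduced adherence. We will analyse the log-transformed experiment means, paired by experiment (n = 3), and report the mutant-to-wild-type ratio with its confidence interval.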